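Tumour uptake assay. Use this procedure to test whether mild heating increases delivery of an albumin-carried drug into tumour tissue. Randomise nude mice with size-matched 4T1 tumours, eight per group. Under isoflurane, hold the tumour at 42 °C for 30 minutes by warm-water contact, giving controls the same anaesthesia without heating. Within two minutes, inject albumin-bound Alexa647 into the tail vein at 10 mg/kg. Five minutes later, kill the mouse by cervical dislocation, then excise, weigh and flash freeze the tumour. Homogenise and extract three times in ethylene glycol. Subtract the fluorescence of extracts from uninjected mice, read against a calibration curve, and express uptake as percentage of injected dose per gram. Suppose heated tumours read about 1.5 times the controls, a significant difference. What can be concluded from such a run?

Consider what the labelled albumin experiences. It enters roughly a millilitre of plasma, mixes within a minute or so, and reaches a tumour whose vessels are probably still dilated from heating that ended moments earlier. Albumin crosses vessel walls slowly, accumulating in tumours over hours. When the circulation stops at five minutes, most of the label in the tumour is therefore still inside vessels. Nothing washes it out, and homogenisation mixes it with whatever reached the tissue. Your uninjected blanks remove autofluorescence but cannot correct for this.

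As a rough estimate, plasma then carries 80–100% of the injected dose per millilitre. A tumour retaining 10–30 µL of plasma per gram would read about 1–3% of the dose per gram with no leakage at all. Leakage at a few percent per gram per hour would add only about 0.1–0.3% in five minutes. A 1.5-fold result could thus come from retained plasma rising from 20 to about 30 µL per gram, which is plausible with dilation, newly perfused vessels and congestion. Heating can also increase permeability, but leakage would need to rise around fivefold or more to explain the result alone. Matching the anaesthesia is sensible, but does not separate these effects.

You can conclude that heated tumours contained about 50% more label five minutes after injection. The likeliest main contributor is more labelled blood in the tumour, so the run does not establish greater delivery into tissue. To test that, add later collections, for example at one, four and 24 hours, and perfuse with saline before excision. Better still, inject albumin carrying a second label a minute or two before death, measure both labels in tumour and plasma, and subtract the vascular contribution. Sections showing Alexa647 outside CD31-stained vessels would confirm that any remaining excess had left the circulation.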